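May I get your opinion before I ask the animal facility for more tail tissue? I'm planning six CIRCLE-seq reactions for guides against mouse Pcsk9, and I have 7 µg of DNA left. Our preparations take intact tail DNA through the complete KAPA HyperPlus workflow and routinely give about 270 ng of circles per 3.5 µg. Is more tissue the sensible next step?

Blaming the preparation for this shortage would be a mistake. Changing workflows helps when tail DNA is being sonicated, which calls for 25 µg per 250 ng of circles and can yield far less. You already fragment enzymatically, and each 3.5 µg supplies a full reaction.

You simply have enough DNA for two reactions and want six. Six at 3.5 µg each require 21 µg, leaving you 14 µg short. Request enough tissue for at least that much, and prepare the circles exactly as you do now.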